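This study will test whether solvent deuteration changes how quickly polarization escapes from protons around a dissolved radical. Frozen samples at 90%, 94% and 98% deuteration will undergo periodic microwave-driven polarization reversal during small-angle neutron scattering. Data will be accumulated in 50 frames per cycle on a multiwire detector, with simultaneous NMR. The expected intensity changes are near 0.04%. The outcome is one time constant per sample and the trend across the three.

**Rationale.** A fitted time constant depends on the phase of the intensity oscillation. Multiwire detectors can add an oscillation of similar size that is tied to the frames and carried from leaked beam along the wires into low Q. It persists after mean subtraction and any amount of summing. Its phase would bias each time constant differently as signal strength changes, which could create a false trend.

**Acquisition.** We will inspect the image and minimize leakage before starting. Each sample will have a radical-free blank of matching deuteration, counted to similar precision under the same microwave cycle, trigger, framing, geometry and beamstop position.

**Scaling.** Each run will receive a single scale factor. Frames will not be normalized to beam spots, whose variation may be instrumental. We will compare that variation with the expected transmission change, which is about a tenth of the bulk polarization change for 3 mm at 94% deuteration.

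**Primary analysis.** For every run, we will subtract the cycle mean at each Q to obtain Z(Q,k), then evaluate C = (2/50)ΣZ cos(2πk/50) and S = (2/50)ΣZ sin(2πk/50). Both blank coefficients will be subtracted from the corresponding sample coefficients, and time constants will be fitted to these differences. Further harmonics will enter only if residuals require them. We will omit the subtraction only where the blank's modulation is demonstrably negligible beside the signal.

**Diagnostics.** Published magnitudes cannot be assumed for our detector. We will map atan2(S,C) in bright regions to look for phase steps between rows, and compare radial averages from strips that include and exclude the beam spots.

**Sensitivity analysis.** Since the detector could change between runs, each sample's Z will also be fitted without its blank. The model will contain the signal, polarization-dependent incoherent scattering constrained by NMR, and a background varying smoothly with Q and time.

**Decision rule.** Differences between the two analyses will count as systematic uncertainty. We will claim a deuteration effect only if it appears in both and exceeds the combined statistical and systematic uncertainty.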